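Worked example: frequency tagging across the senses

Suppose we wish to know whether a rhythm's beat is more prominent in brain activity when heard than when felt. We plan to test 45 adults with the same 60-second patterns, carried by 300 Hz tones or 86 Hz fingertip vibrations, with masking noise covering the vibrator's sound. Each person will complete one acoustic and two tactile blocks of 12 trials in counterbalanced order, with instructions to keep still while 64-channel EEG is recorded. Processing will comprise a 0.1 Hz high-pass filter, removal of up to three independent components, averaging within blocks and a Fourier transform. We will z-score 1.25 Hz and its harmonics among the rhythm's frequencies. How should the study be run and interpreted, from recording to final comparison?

Let's begin with what we are measuring. A repeating pattern produces EEG peaks at multiples of its repetition rate, and we ask whether the beat frequencies stand out among them. Z-scoring removes overall gain, so a weaker tactile response does not automatically mean a weaker beat.

Could the vibrator contaminate those peaks? Its electrical pickup would be time-locked and survive averaging, but it lies around 86 Hz, well above the rhythm's main frequencies. It would need substantial rectification to reach them. That is unlikely with sound equipment, and a recording with the vibrator running off the skin checks it. Masking deals with the audible route.

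Could we be comparing noise levels? Pooling 24 tactile trials against 12 acoustic trials would lower the tactile noise floor, but averaging within blocks keeps them matched. We should still subtract neighbouring-bin noise and confirm reliable responses in both senses.

Finally, the senses respond to single events with different waveforms, which weight the harmonics differently. That could matter for a small difference, although beat and other frequencies are interleaved, limiting the effect of a smooth spectral tilt. We can check by varying the upper frequency limit. It bears mainly on why prominence differs.

So we run the study as planned, with comparable perceived intensities and masking in every block. We filter, remove clear artefact components by common criteria, average each block and transform a whole number of pattern cycles. We take noise-subtracted amplitudes from predefined electrodes suited to each sense, z-score over the same frequencies and average the beat scores. We then average the two tactile scores and compare with the acoustic score within participants, also comparing each with its stimulus envelope. A reliably higher acoustic score means that the beat is more prominent in the EEG when heard, while claims about perceiving it would need a separate tapping task.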